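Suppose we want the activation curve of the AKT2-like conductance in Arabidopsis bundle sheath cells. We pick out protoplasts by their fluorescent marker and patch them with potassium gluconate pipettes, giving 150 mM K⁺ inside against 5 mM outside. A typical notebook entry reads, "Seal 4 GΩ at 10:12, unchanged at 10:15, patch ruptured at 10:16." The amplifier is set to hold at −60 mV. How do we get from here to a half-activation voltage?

Before accepting a holding potential for these cells, ask which came first, the gigaseal or the break-in. When leaf protoplasts open before sealing, a sustained negative voltage often brings a mounting inward current that ends the recording. One laboratory's remedy is to hold at a 0 mV command during settling and between pulses. Our notebook, however, shows a steady 4 GΩ seal before rupture. That concern does not apply, and we stay at −60 mV.

First, let the pipette solution equilibrate with the cell. Use small steps to measure capacitance, input resistance and access, and confirm that the baseline is steady.

Second, give one-second commands from +120 to −160 mV in 20 mV decrements. End each with a 30 ms ramp from +70 to −70 mV, then return to −60 mV until the baseline recovers. We need the positive steps to close these channels. Leave automatic leak subtraction off, since channels open at the hold carry real current.

Third, correct the voltages for the liquid junction potential of your solutions. With gluconate inside and dilute chloride outside, the membrane can be roughly 20 mV more negative than the command.

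Fourth, confirm that each ramp current is linear, take its slope against voltage, and divide by membrane area. Fit those conductances, cell by cell, to

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

Here V is the corrected step voltage, G_b is the background including leak, G_max is the plateau, and z is the gating charge. F, R and T have their usual meanings, and V½ is the half-activation voltage we want.

Finally, find where the ramp currents cross, which is the gated current's reversal potential. Raise bath K⁺ and look for a positive shift. A shift well short of the Nernst prediction suggests that other ions contribute.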